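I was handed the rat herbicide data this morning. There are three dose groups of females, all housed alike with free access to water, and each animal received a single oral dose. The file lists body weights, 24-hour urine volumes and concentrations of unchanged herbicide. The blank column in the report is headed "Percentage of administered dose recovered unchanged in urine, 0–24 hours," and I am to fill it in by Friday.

Is there any reason to hesitate over multiplying by volume? That can backfire when the aim is a marker that correlates with dose, since uniformly kept rats may offer little dilution to remove and volume brings its own error. But this column asks for recovery, which is a ratio of masses. I am not choosing a marker, and concentration alone cannot answer it.

I will multiply each concentration by its volume, divide by the mass that rat received in matching units, and multiply by 100. Then I will summarize by group.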